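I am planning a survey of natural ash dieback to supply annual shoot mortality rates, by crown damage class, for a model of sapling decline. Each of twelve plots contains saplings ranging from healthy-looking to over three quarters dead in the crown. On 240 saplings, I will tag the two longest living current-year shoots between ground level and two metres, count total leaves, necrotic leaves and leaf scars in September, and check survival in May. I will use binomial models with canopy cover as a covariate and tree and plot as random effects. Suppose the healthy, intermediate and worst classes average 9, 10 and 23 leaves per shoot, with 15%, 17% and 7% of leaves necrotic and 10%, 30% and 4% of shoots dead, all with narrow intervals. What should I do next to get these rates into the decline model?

Taken directly, your rates would make a sapling's shoots safest once most of its crown had died. Narrow intervals make chance an unlikely explanation, and having the damage classes together within plots, with canopy cover in the model, makes site differences an unconvincing one. Your tree effect also handles the pairing of shoots.

The leaf counts are more revealing. The three classes average about 1.4, 1.7 and 1.6 necrotic leaves per shoot, so the worst class has a low percentage because it has so many leaves. Early shedding could conceal some disease, which your scar counts can show, but it would not explain why those shoots survive so well. Why would a nearly dead sapling carry shoots with more than twice the leaves of a healthy one?

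Badly damaged ash commonly produces vigorous shoots from the base and stem. When you choose the two longest living shoots below two metres, you will probably pick that regrowth on the worst trees and ordinary branch tips on the healthier ones. Dead branches cannot be tagged, and any surviving crown above your reach is excluded. Your 4% could thus be an accurate figure for the strongest resprouts over one winter while the remaining crown continues to die. Applied to the whole sapling, it would make decline stall in the worst class and overstate how long those trees persist.

I am fairly confident that you would be comparing different kinds of shoot, although leaf number alone cannot prove it. Adjusting for leaf number would not recover the fate of shoots you never sampled. September to May also leaves out summer deaths, including those from stem lesions that girdle otherwise healthy regrowth.

Hold these rates out of the model and revise the tagging first. On the same saplings, count crown shoots and basal or epicormic shoots separately, tag a random sample of each over the full height, and follow them to the next September. Then estimate mortality by damage class and shoot type, weighting by their abundance.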